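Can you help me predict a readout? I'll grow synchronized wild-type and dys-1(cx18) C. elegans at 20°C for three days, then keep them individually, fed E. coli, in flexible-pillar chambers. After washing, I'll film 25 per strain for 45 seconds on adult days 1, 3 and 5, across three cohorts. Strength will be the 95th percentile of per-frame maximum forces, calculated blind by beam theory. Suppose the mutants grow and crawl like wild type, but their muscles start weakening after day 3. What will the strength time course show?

Let's line up the clocks first. Three days at 20°C brings us to about the start of adulthood, so adult days 1 and 3 precede the weakening, and day 5 catches up to two days of it.

Next we ask whether the pillars can register a loss. Roughly, adults push with tens of micronewtons, and typical pillars have a stiffness of one to a few micronewtons per micrometre. Deflections are then around ten micrometres, against a tracking precision near one. Forty-five seconds gives us perhaps ten or more body bends and many pillar contacts, so the 95th percentile should sample strong pushes adequately.

Could normal crawling mean that we only measure an easy effort that weak muscles can still supply? That would matter in a sparse array, but squeezing between closely spaced pillars demands large forces, and our statistic selects the hardest pushes. With the usual snug spacing, it should fall as capacity falls, although not necessarily in exact proportion.

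Body size also matters, because a wider worm deflects pillars more. That can raise readings appreciably between days 1 and 3, but our strains grow and crawl alike, so it cancels in same-day comparisons.

We should therefore see overlapping curves on days 1 and 3, probably rising as the worms grow, followed by lower strength in dys-1(cx18) on day 5. Wild type should roughly hold its level while the mutant falls behind. The size of the gap depends on how fast the muscles weaken, and these time points place the onset only between days 3 and 5.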